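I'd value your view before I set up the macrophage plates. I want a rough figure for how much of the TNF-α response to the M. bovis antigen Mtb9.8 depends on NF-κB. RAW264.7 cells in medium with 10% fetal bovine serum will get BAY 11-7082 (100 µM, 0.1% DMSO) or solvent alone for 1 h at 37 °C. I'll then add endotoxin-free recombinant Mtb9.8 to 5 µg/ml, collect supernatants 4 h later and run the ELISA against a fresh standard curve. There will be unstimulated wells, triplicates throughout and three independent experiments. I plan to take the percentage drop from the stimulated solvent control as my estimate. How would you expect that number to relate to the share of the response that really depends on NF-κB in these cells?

I'd expect a drop close to 100% whatever the real NF-κB share is, so the number will tend to overstate that share and can't measure it.

What stops me is the concentration. BAY 11-7082 is usually used at roughly 1–10 µM, and it is an electrophile that reacts with cysteines in many proteins. Could the cells tolerate 100 µM for five hours in total? Serum will soak up some, but I'd still expect most of them to be badly injured or dying, and such cells stop making TNF-α whichever pathway drives it. The solvent wells suffer none of this, so the toxicity goes straight into your percentage, and replication will only reproduce it. Much of the response probably does depend on NF-κB, which would make the result deceptively believable.

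I'd first titrate about 1, 2.5, 5 and 10 µM, measuring viability by ATP content or dye exclusion at five hours. Then take your rough estimate from a dose that blocks p65 nuclear entry while leaving viability at control levels.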